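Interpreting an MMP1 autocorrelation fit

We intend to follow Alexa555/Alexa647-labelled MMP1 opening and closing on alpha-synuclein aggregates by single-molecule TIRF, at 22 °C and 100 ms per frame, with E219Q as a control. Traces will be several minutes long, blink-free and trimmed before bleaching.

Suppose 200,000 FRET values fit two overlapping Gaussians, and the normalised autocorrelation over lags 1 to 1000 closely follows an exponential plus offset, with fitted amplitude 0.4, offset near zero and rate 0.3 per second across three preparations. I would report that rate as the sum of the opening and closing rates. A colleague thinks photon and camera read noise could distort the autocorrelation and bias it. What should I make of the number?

A molecule switching randomly between two states has an autocorrelation that decays exponentially at the sum of the forward and reverse rates. Photon and read noise are essentially independent between frames, so they add variance at lag zero without adding covariance at later lags. After normalisation, they lower every later point by the same factor and leave the decay rate unchanged.

Your fit starts at lag 1 and has a free amplitude, so it already accommodates this. An amplitude of 0.4 is consistent with roughly 60% of the variance being fast noise. To bias the rate, noise would have to stay correlated over many frames, which these sources do not. The relaxation time of about 3.3 seconds spans 33 frames and is far shorter than your traces, so it is well sampled.

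You can report 0.3 per second as the sum of the opening and closing rates under the two-state model, using the spread across your three preparations as its uncertainty.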